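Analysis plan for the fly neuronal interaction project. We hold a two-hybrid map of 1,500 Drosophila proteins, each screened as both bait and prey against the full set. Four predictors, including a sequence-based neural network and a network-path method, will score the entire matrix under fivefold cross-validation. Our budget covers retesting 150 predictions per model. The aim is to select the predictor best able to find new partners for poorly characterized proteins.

Primary comparison. We will remove self-pairs and training pairs from every model's candidates, and self-interactions from the held-out positives. We will then select a new top 150 and calculate precision and precision-recall area. Per-protein rankings will exclude the protein itself. Whole-matrix precision is unsuitable because self-pairs are positive far more often, allowing a model to win on homodimers alone.

Diagnostics. We will count self-pairs in each unmasked top list and its held-out hits. We will report the base rates S/1,500 and E/1,124,250, where S counts self-interactions and E counts the rest. Model architecture will not be taken as evidence of this bias.

Baselines. Self-pair predictions will be assessed separately against random self-pairs and self-pairs ordered by training degree. Other predictions will be compared with a degree-product ranking and stratified by degree.

Retesting. Pairs will be chosen after masking, since true homodimers would confirm and preserve the bias. Positive and random references will run alongside. We will report positives/(positives + negatives) with confidence intervals, listing failures and autoactivators separately.

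Decision. Only an advantage among different-protein pairs will count toward selection.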